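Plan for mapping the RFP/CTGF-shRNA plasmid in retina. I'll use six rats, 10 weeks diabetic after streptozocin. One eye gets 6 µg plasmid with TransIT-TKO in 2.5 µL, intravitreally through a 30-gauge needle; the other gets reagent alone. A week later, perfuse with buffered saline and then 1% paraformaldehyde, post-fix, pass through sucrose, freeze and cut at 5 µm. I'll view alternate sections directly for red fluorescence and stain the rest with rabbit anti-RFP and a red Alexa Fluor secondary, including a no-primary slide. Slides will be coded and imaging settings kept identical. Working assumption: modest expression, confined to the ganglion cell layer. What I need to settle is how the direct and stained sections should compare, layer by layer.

Let's put the sources of red light side by side. A direct section has one fluorophore per mature RFP subunit, plus background. A stained section keeps that surviving fluorescence and adds several secondary antibodies, each carrying several dyes. Allowing for imperfect access, we might gain roughly three- to tenfold. Because both signals share a channel, the no-primary slide from the plasmid eye can still show real RFP.

Could autofluorescence imitate expression? Pigment epithelium and outer segments can glow, as can blood and macrophages near the needle track. To mislead us, that glow would have to rival the reporter in ganglion layer cell bodies and be missing from the fellow eye. These rats are fairly young, perfusion removes most blood, and 1% paraformaldehyde adds little fluorescence. The reagent-only eye shares the diabetes and injection, while autofluorescence will not brighten with anti-RFP. It may hide faint direct signal, but is unlikely to produce a false map.

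Could soluble RFP wash out? A 5 µm section opens most cell bodies, which are roughly 10–20 µm across, and unfixed protein would escape within minutes, compared with hours of staining. However, we would need to lose roughly 70–90% to cancel our gain. Post-fixing a retina only about 200 µm thick for some hours should retain much more than that leaves, and comparing direct with no-primary sections will reveal any large loss.

We should therefore see the same distribution both ways, with faint, scattered ganglion layer cells directly and brighter, probably more numerous ones after staining. Staining may also reveal their axons in the nerve fibre layer and dendrites in the inner plexiform layer. The inner nuclear, outer plexiform and outer nuclear layers should match the control eye. Any outer segment or pigment epithelium glow should be similar in both eyes, with or without primary.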